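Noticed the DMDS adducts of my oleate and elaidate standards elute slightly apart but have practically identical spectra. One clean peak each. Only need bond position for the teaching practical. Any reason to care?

No, that is exactly what you should see. DMDS adds anti across the double bond, so oleate gives the threo adduct and elaidate the erythro. These are diastereomers, which elute slightly apart but break at the same bond, between the two carbons carrying the methylthio groups.

Assuming you used methyl esters, students should find these ions in both spectra:

- The molecular ion at m/z 390 confirms addition of one DMDS.
- The fragment at m/z 217 contains the ester end and places the double bond at carbon 9.
- The fragment at m/z 173 contains the methyl end, and adds to 217 to give 390.
- The ion at m/z 185 comes from 217 losing methanol, which identifies the ester fragment.

Either standard will do for the practical. Plotting m/z 173 and 217 together is the quickest way for students to find the adduct.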